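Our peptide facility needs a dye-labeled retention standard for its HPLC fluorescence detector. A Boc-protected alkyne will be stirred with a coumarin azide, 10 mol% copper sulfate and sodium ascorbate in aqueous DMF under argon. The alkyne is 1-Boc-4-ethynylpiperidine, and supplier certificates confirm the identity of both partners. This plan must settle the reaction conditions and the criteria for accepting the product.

The standard ligand-free conditions will be used. Adding bipyridine at the outset is advisable for metal-binding peptides, which may tie up copper despite Boc protection, though findings on that are few and inconsistent. Our alkyne is a small carbamate with no array of chelating groups, so that concern does not apply.

We will check conversion by LC-MS after two hours at room temperature. A new peak with coumarin absorbance and the combined reactant mass will qualify for purification. A sluggish reaction will prompt fresh ascorbate and better degassing.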